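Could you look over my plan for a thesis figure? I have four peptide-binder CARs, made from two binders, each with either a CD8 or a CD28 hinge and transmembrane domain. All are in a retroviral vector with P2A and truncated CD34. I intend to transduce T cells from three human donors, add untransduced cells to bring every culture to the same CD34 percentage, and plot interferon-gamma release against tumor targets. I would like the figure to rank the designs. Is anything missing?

Run an anti-CD3ζ western blot on all four cultures before you adjust them by CD34. The stain establishes transduction, but your ranking depends on the cells containing CAR.

In retrovirally transduced primary human T cells, one peptide-binder CAR with a CD8 hinge is poorly expressed when linked to P2A-CD34. The culture stains well yet gives no significant interferon-gamma response. That receptor works without the cassette, and its CD28 counterpart works either way. On your plot, such an expression failure would pass for an inferior hinge.

1. Use the exact marked constructs intended for the figure, in cultures with similar CD34-positive fractions. Include all four, since one working construct cannot vouch for its relatives.
2. Lyse five million cells per condition, including untransduced cells.
3. Load equal protein side by side. Probe with 0.2 µg/mL anti-CD3ζ, and use GAPDH as the loading control. One antibody covers the panel, provided each CAR carries its epitope.
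4. Compare the CAR bands, which lie above endogenous CD3ζ. If they show comparable CAR per marked cell, normalize as planned.
5. If a band is absent or much weaker, do not rank that design on its low cytokine release. Compare it and its competitors without the marker cassette, so that they all share one format.

You may ask whether this is certain to save the figure. The blot is a dependable way to expose a major loss of total CAR protein, though it does not establish surface display. Omitting the cassette works for the CAR I described, but the reason for its loss is unknown, and a defect in that particular vector remains possible. For your receptors, confirm recovery by blotting the unmarked versions too.

Make the blot panel A, and put the interferon-gamma results for the constructs with confirmed expression in panel B.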